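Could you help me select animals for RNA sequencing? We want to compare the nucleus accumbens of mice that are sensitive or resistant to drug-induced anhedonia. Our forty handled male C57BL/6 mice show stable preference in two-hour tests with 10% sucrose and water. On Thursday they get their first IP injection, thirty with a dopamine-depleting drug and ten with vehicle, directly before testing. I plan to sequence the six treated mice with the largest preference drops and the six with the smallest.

Thursday's ranking could have you sequencing reactions to the needle. A first injection, even of vehicle, can lower preference by increasing water drinking while sucrose consumption hardly moves.

Postpone about two weeks. Inject vehicle before sessions every day until dosing, because alternate days may leave the response intact. Proceed when water after injection has returned to its uninjected range, along with preference, for three days running. That threshold is provisional, so check individual curves. Measure drops from those sessions, and label a mouse sensitive only if its sucrose volume also falls beyond the variation in vehicle controls.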